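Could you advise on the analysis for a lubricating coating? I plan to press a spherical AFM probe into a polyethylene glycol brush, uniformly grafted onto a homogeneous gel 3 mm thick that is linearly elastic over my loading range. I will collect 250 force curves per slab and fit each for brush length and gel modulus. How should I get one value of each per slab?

You can average these fits. Averaging misleads when a surface holds two kinds of site, as excised mouse aorta can. There, patches depleted of glycocalyx fit as short and stiff, dragging mean length down and mean modulus up.

Your brush is grafted uniformly, and your gel is thick and has the same elasticity throughout, so every curve samples the same structure. Discard curves with bad baselines or failed fits as you normally would. Then pool the rest, and report each slab's mean length and modulus with their standard deviations.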